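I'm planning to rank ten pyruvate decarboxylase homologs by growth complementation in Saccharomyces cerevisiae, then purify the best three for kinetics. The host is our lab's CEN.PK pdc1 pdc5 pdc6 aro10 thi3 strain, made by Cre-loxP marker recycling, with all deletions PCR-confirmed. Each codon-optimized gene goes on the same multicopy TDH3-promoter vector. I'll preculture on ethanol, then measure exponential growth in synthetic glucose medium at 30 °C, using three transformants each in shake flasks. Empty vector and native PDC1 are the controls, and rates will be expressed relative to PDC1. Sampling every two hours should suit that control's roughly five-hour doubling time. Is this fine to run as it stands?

Will growth depend on the introduced enzyme? It should. Yeast without pyruvate decarboxylase fails on ample glucose, and the empty vector will reveal background growth. Ethanol preculture limits selection for suppressors. Three transformants help with plasmid variation. Expression differences will affect the ranking, but that is tolerable before purified kinetics.

Does the positive control look right? Here I hesitate. Ordinary CEN.PK doubles in about two hours in synthetic glucose. Strongly expressed PDC1 should restore most of that rate. Five hours is less than half the speed, and plasmid burden seems too small an explanation.

Is the cofactor short? Thi3 helps induce thiamine synthesis, so its loss could matter. But standard synthetic medium supplies thiamine, which makes this less likely.

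What else happened while the host was built? Each recycled marker left a loxP site. Later rounds of Cre could join sites at different loci, causing translocations or other rearrangements. PCR can confirm that each gene is gone while missing damage elsewhere. With five deletions, there were several opportunities.

Would dividing by PDC1 cancel such a defect? Not if it caps growth. Once an enzyme handles all the pyruvate the sick host delivers, extra activity buys nothing. Adequate and excellent homologs would tie near 100%, and noise would choose the three for purification.

I therefore wouldn't run it yet. I think a growth limit unrelated to decarboxylase activity is fairly likely. A Cre-induced rearrangement is my best guess at the cause, though far from certain. First compare the PDC1-complemented host with its undeleted parent carrying the same plasmid in the same medium. If they match, proceed. If the host is much slower, move the screen to an independently made deletion strain, preferably built with Cas9, in which PDC1 restores nearly parental growth.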